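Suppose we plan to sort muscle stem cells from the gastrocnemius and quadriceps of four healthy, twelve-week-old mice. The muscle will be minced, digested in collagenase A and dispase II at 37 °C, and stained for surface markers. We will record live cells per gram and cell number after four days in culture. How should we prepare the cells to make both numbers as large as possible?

The cells are alive during the warm digestion, so they can respond to it. Dissociation activates their p38 and JNK kinases within 40 minutes.

Now consider where the final count comes from:

Day 4 cells = cells recovered × fraction surviving × expansion per survivor.

Isolation affects all three terms. Compared with cells isolated in the p38 inhibitor SB202190 plus the JNK inhibitor SP600125, ordinary preparations yield less, survive less well and have about half the proportion dividing by 48 hours. Premature activation by the kinases is the likely cause, though other drug targets may contribute, so different inhibitors might not work.

Because the response starts before plating, treatment belongs in the isolation. Because only the pair enlarges colonies, we need both drugs.

The procedure follows. Harvest and wash in 1 µM SB202190 plus 0.25 µM SP600125. Raise these to 10 µM and 2.5 µM for a 40-minute digestion, and use those higher concentrations for red cell lysis, staining and sorting as well.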